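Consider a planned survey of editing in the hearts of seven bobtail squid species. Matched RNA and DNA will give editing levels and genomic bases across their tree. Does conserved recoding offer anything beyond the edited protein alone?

Ancestral G records only past tolerance, so retain restorative sites. If editability is worthless, each of N strong recoding sites favours A or G. Assuming weak sites favour A and stronger unwanted editing is purged no less effectively, at most NA favour A, where NA is the strong synonymous count times the weak nonsynonymous-to-synonymous ratio. If background nonsynonymous and synonymous rates RN and RS apply, expect at least NA × RN + (N − NA) × RS substitutions.

Labs' recoding-versus-synonymous comparisons conflict, so first vary species and ancestral editing rules. Infer collective benefit only from a shortfall surviving those changes and both near and far backgrounds.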